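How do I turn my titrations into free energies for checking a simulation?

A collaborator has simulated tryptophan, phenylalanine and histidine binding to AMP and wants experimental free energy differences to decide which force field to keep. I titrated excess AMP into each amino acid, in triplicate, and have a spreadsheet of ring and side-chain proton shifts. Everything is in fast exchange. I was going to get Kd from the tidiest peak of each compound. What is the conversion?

The conversion is ΔG°(A) − ΔG°(B) = RT ln[Kd(A)/Kd(B)], but picking other peaks could change even its sign. Protons on one compound can yield quite different apparent constants, so your collaborator could end up keeping the wrong force field.

First fit every resolved, nonexchanging proton to δ = δ₀ + Δδmax·L/(Kd + L), with L as the AMP concentration. Look at the curves behind any extreme values. They often barely move or barely bend, and a straight line fixes only Δδmax/Kd, which gives you no free energy.

If those are the only dissenters, fit all of a compound's protons with a common Kd, letting each keep its own δ₀ and Δδmax. This favors the larger, more reliable shifts. Convert that value, and send the replicate confidence interval and per-proton range with it. If large, saturating curves disagree, send separate apparent constants and check pH, metal binding and referencing.

Then refit with each proton removed. Any difference that changes sign is probe-dependent and should not decide between force fields. Pooling has not been validated for amino acids with nucleotides, so verify the deciding comparison by another experimental technique.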